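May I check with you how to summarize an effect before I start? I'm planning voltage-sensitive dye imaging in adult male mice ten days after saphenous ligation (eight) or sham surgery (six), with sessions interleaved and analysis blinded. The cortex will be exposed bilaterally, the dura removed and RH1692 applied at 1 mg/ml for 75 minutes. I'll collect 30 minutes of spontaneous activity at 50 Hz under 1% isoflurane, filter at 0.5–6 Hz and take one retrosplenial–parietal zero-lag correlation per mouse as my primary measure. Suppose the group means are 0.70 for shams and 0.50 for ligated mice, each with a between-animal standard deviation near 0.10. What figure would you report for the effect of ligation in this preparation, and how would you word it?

I'd report an absolute reduction of 0.20 in the correlation, with a 95% confidence interval of roughly 0.08 to 0.32. My wording would be: "Ten days after saphenous ligation, retrosplenial–parietal zero-lag correlation (0.5–6 Hz) under 1% isoflurane was lower than after sham surgery (0.50 versus 0.70, SD about 0.10 in each group, eight ligated and six sham mice)."

The interval comes from a standard error of 0.10 × √(1/8 + 1/6), or about 0.054, with 12 degrees of freedom. The difference is about two standard deviations, which is large. I'd run the formal test on each mouse's Fisher-transformed value and avoid a percentage, since correlations don't scale in a simple proportional way.

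I do pause over the isoflurane, because it shapes slow cortical activity in this very band. Could it create the gap by itself? The groups would need to be anaesthetized differently, yet both get the same concentration and preparation, and interleaving spreads any drift in delivery across them. Its general effect on synchrony is therefore present in both means. If ligation changes how the cortex behaves under that anaesthetic, that is still an effect of ligation in this preparation, which is what you're asking about and what the sentence says.

So I'd keep the design and describe the result as reduced retrosplenial–parietal functional connectivity after ligation.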